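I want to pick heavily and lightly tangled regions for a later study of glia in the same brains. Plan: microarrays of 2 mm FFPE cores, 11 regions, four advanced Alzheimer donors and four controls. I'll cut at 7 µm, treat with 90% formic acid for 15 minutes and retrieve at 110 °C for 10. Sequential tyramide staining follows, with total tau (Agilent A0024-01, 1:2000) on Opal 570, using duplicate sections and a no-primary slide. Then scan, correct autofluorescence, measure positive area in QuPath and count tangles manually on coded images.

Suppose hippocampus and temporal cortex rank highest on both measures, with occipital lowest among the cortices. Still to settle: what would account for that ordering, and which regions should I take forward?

The familiar regional map of tangles was established with silver stains and phosphorylated-tau antibodies in fixed human autopsy brain. It relies on tangles being dense, insoluble and recognisable by shape, and these cores retain all three properties. The main departures are the antibody and the small sampled area.

A total-tau antibody could conceivably miss tangles that a phosphorylation-specific one would reveal, making occipital cortex look falsely spared. However, this polyclonal recognises the repeat-containing C-terminal portion of tau regardless of phosphorylation, and formic acid, heat and tyramide amplification favour detection of aggregates. Some faint pretangles may go uncounted, but reversing the ranking would require losing most occipital tangles while retaining temporal ones under identical staining. There is little reason to expect that. The antibody can also label normal tau and neurites, so positive area is not purely tangle burden, but the control donors show the normal baseline and the manual counts give the same order.

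Conventional staging also relies on large sections, whereas a 2 mm core can miss tangle-rich cortical layers or hippocampal subfields. That could swap closely ranked regions, but is unlikely to create a large, anatomically expected gradient across four donors.

The ordering is therefore best explained by real regional vulnerability, consistent with Braak progression: medial temporal structures are affected early and heavily, and occipital cortex, especially primary visual cortex, late. Hippocampus and temporal cortex should go forward as the heavily tangled regions, with occipital cortex as the lightly tangled one, though it is unlikely to be tangle-free in advanced disease. Temporal versus occipital cortex offers the closest structural comparison, and the same regions in controls supply the glial baselines.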